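When an incidental trait feeds a score, groups differing in that trait seem to differ in the property being scored.

In older adults, low spinal-fluid protein can accompany freer water diffusion in the brain's white matter, suggesting a biological link. Enlarged fluid cavities possibly produce both readings, by diluting the protein and adding fluid signal to the scan.

A scanning ion-conductance microscope measures height with a hovering pipette, which approaches strongly charged surfaces more closely. These surfaces read too low, even after averaging opposite voltages, so weakly charged layers on them look too thick.

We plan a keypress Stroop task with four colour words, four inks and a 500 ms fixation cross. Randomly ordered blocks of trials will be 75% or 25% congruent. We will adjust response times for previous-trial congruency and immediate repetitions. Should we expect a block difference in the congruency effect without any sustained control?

Changing the proportions also changes trial histories, and anything extra that varies between conditions can enter their contrast.

| Case | Score | Extra input |
|---|---|---|
| Brain | Association | Cavity size |
| Pipette | Height | Charge |
| Stroop | Congruency effect | Repeated word–response pairs |

So yes, possibly. Repeated pairs favour congruent trials only in the 75% block, mimicking control.

A word retrieves the response from its own last appearance, even several trials back, which previous-trial covariates miss. This can explain the whole difference, though labs' results are mixed, so check. Before exclusions, find each word's latest earlier occurrence within the block. Code matching responses +0.5 and others −0.5, add this predictor, and see whether the congruency-by-block interaction survives.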